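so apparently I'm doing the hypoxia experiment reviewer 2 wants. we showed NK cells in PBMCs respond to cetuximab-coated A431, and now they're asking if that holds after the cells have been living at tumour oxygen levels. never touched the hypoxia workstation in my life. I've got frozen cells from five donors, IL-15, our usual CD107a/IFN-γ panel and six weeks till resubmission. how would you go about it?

I'd split each donor between 1% O2 and room air for 72 hours, then run your usual assay at those same oxygen levels.

- Get workstation training this week, pilot one donor in week two, and finish all five by week four.
- Rest thawed PBMCs overnight, then culture at 1 million/mL with IL-15 at your published dose, or 1 ng/mL.
- Equilibrate medium overnight inside, and fill outer wells with PBS against evaporation.
- Include no targets, A431 alone and A431 plus cetuximab, matching live NK numbers.
- Add targets and reagents inside, because reoxygenation can restore function.
- Confirm hypoxia with an oxygen probe or HIF-1α blot, lysing inside.

Compare the cetuximab-dependent increase within donors, and report viability. With antibody-coated targets, CD107a may fall while IFN-γ holds. Longer culture could mask an IFN-γ deficit, as room-air cells divide and lose output. If survival is poor, shorten to 48 hours or try 5 ng/mL IL-15 in both arms.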